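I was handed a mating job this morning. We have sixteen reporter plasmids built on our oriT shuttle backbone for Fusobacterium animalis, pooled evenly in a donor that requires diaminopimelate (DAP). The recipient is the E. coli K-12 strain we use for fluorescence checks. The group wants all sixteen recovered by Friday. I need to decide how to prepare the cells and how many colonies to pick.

I will run an ordinary mating and plate serial dilutions, since my main need is enough well-separated colonies to pick. For a 95% chance of seeing all k constructs, I need about k × ln(20k) independent transconjugants. Sixteen gives a little over 92, so I will start with a 96-well plate and keep the agar plates in case siblings leave gaps.

The backbone made me wonder about pretreatment. When F. animalis is receiving the plasmids, transfer runs at only 10^-8 to 10^-7 per cell. For that job I would grow billions of recipients and try 15 minutes in 12% ethanol, followed by a wash. But my recipient is E. coli K-12, which accepts these plasmids readily. A small culture should give far more transconjugants than I can screen, so there is no reason to stress it.

I will wash both cultures free of antibiotics, mix them and mate on LB agar with DAP. Then I will select on DAP-free plates with the vector's antibiotic and genotype my picks as usual.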